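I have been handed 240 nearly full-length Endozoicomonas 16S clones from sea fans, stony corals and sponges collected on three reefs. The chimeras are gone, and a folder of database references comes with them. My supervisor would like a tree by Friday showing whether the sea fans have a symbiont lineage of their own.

These are single clones from Endozoicomonas, whose genomes can hold divergent 16S copies. Pooled, they could make one symbiont look like several lineages. I'll find positions that repeatedly separate copies within complete genomes, use them to type every clone and reference, and analyze each type separately. Perhaps a third will fall outside the commonest type.

Even then, tree methods can disagree on roughly two-thirds of splits. I'll run likelihood, parsimony and Bayesian analyses, and report a sea fan clade only if all three recover it.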